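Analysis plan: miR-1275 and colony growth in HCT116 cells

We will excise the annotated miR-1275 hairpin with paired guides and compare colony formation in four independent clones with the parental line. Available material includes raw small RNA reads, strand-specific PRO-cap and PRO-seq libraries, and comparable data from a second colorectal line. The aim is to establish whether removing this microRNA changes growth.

Primary criterion. A clone will count as negative only when its deletion is sequence-confirmed and its mature miR-1275 is indistinguishable from a synthetic RNA pool lacking the target. Parental RNA will be assayed alongside it. Genotype is insufficient because the sequence, annotated on chromosome 6, also occurs in transcribed ribosomal DNA (rDNA), which older references largely exclude.

Candidate sources. Before editing, we will query T2T-CHM13 with the mature sequence, since the annotated hairpin's flanks could conceal matches elsewhere. Each hit will be treated as a candidate only.

Read processing. Raw reads will be remapped without rDNA filtering or removal of multimappers. Counts will use a compact reference comprising the annotated locus, housekeeping controls and one full rDNA unit (about 45 kilobases, intergenic spacer included). Signal on that unit will be reported as a sum over repeats.

Transcription. PRO-cap starts and PRO-seq 3′ ends will be compared at chromosome 6 and the rDNA spacer promoter, whose 50-nucleotide transcript spans miR-1275. Only reads extending past the shared sequence will be assigned to a locus. Any candidate inside the transcribed spacer, where precursor transcription overwhelms run-on data, will require NET-seq with α-amanitin and rRNA depletion, showing reproducible peaks about 50 nucleotides wide with predicted hairpins. Boundaries will be checked in the second line.

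Residual RNA. The surviving fraction is mature output from other sources divided by total mature output. We will estimate it from normalised clone and parental levels. Repeat number will not be used, because it varies and many copies are inactive. Microprocessor or Dicer depletion will not replace deletion, because rDNA-matching RNAs often withstand it.

Interpretation. Laboratories disagree about the origin of mature miR-1275, and deleting the annotated gene may remove the signal entirely despite active repeats. Our own measurement will decide the matter for HCT116. Clones without the RNA will enter the growth comparison as nulls. Those retaining it will be reported as locus deletions, with their residual levels.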